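How much can an undisturbed system reveal? In resting sensory neurons, a peptide that separates sodium channels from their anchoring protein appears ineffective. In sensitized neurons it cuts sodium conductance, probably because extra channels reach the surface and rely on anchors to stay there.

Lipid-anchored bonds joining a vesicle to another membrane can appear fixed when left to thermal motion. They nevertheless move aside when an osmotic shock opens blisters that stretch them. By different mechanisms, both systems conceal a behaviour until something drives it.

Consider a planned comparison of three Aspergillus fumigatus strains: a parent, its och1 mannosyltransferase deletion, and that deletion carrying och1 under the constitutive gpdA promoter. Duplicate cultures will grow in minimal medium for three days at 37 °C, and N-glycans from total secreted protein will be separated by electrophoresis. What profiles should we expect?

The parent is observed in just one basic environment, so any response needing an additional stimulus will be missed. It may correspond to the resting neuron, while the constitutive strain is driven regardless. That is the case for Och1: expect the parent to match the deletion, probably through low expression, and only the constitutive strain to show extra peaks. These could be wrongly dismissed as mere overexpression artefacts.

Read them as evidence of a functional but unused enzyme, because the parent makes Och1-dependent glycans when grown in Sabouraud broth. Add Sabouraud cultures of all three strains and an uninoculated blank, all from one batch. Inspect well past the Man9 standard, expecting additional peaks in parent and complement that neither deletion nor blank contains.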